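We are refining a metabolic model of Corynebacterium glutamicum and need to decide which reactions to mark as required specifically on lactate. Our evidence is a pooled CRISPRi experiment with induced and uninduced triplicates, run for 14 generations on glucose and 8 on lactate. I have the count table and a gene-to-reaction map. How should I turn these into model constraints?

Secure the gene list before editing any reactions. Depletion can saturate, so per-generation scores may exaggerate costs in your shorter lactate run and write false requirements into the model.

Start by smoothing a scatterplot of glucose against lactate log2 fold changes. If it departs from a straight line of slope 1.75, normalize to counts per million and filter out low-coverage guides. For each substrate, let b be the uninduced mean and m the generations. Transform every induced value x into doublings, n = m + log2((x + 0.5)/b). Run limma's cyclic LOESS across both substrates' induced samples at once to obtain n*. Regenerate their counts from b × 2^(n* − m), matching the original depths and rounding.

Next, test substrate-by-exposure interactions in DESeq2 against an effect threshold. Redraw the scatterplot to choose the exposure variable: generations of induction for a slope around 1.75, or a yes/no indicator for a slope around one.

Map those hits to reactions, leaving guides at the floor on both substrates undecided. The scores are relative and the adjustment has had little validation, so base numerical constraints on growth rates measured in single knockdown strains.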